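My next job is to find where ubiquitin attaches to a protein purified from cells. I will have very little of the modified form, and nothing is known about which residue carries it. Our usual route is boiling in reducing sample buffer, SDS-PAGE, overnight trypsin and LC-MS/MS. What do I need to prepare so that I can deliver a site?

I need to preserve linkages other than lysine. Thiols cleave cysteine thioesters, while heat and long incubations near pH 8 deplete serine esters. Abundant E2 conjugates survive boiling and in-gel digestion well enough for identification, but I have little to spare. My default is therefore SDS at room temperature without thiols, with TCEP if necessary.

First, I will make thioester and ester standards from wild-type and C85S UbcH5c. Each reaction takes 0.5–10 μM E2, 0.028 μM E1 and 0.2 μM ubiquitin in 50 mM Tris-HCl pH 7.5, 50 mM NaCl, 5 mM MgSO4 and 5 mM ATP, for 30 minutes at 37 °C. Controls get no ATP.

Next, I will blot boiled and unheated portions of sample and standards. Weaker conjugates after boiling rule out heat, and my scarce stock stays unheated regardless.

I will digest the Coomassie-stained bands overnight with 10 ng/μL trypsin in 50 mM ammonium bicarbonate and 5% acetonitrile, then extract with 50% acetonitrile and 5% formic acid. Iodoacetamide stays out because its double adduct mimics diglycine.

Everything goes through LC-MS/MS, with a search for +114.0429 Da on lysine, cysteine, serine and threonine that includes charges three and four. The wild-type standard passes only if fragments put that mass on cysteine.

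Failed standards send me back to the preparation. If standards and substrate both work, I proceed. If only the substrate fails, loss remains possible, so I will compare Arg-C Ultra plus Lys-C for three hours at pH 5 and 37 °C. That helps with ADP-ribose esters, though it may not carry over to diglycine.

My fallback is SILAC. I will separately digest light high-molecular-weight and heavy unmodified bands, mix them, normalise light-to-heavy ratios across the protein and look for depleted unmodified peptides. Scatter can exceed depletion, so I will mutate candidates. A recovering ratio implicates that residue, even if compensation elsewhere keeps total ubiquitination steady. Until fragments identify the linkage, I will report it as unresolved.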